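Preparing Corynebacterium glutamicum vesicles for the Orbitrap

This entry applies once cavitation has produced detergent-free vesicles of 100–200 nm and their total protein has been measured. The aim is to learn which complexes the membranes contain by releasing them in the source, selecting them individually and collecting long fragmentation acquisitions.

Habit says to strip out glycerol and add a liposome-strength supercharger, which overlooks how lipid-poor and aggregation-prone native vesicles are.

1. Choose the additive by lipid-to-protein ratio. At about 30–50, against up to 1,000 in liposomes, mild supercharging should suffice.
2. Bring the sample to 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Glycerol assists ejection while steadying the membranes for prolonged spraying.
3. Run a glycerol-free control under unchanged conditions, because the recipe is not widely validated. Look for additional complexes and sustained signal with glycerol, without collision-cell activation.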